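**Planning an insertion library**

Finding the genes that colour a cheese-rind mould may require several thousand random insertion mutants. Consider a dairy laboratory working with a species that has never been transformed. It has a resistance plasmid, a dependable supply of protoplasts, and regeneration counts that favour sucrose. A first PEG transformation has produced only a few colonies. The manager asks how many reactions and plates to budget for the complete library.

The usual approach divides library size by pilot yield, but this assumes the pilot buffer suits the fungus. Its sugar can change yield by tens of times, and the best regeneration sugar may barely support transformation. Before budgeting, test mannitol, sorbitol and sucrose at 200 g/L in both buffer and PEG solution, each with 20%, 40% and 60% PEG4000, in triplicate. Keep protoplasts, DNA and plates constant, and budget from the combination giving the most transformants. Include mannitol although it needs warming to dissolve. Limited evidence favours it in Ilyonectria, but other fungi may differ.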